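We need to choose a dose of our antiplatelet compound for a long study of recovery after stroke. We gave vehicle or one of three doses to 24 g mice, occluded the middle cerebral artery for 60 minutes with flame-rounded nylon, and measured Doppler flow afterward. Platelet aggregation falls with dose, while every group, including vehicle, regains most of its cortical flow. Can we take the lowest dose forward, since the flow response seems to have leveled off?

The vehicle group sits on the same plateau, so these flow data cannot select a dose. Uncoated nylon is largely a removable plug, and its withdrawal can leave only about a sixth of baseline flow for any dose to restore.

Repeat the dose range using collagen-coated filaments, which are meant to provoke lasting platelet thrombosis. After blunting, marking and disinfection, dip each tip repeatedly into a 1 mg/ml suspension of fibrillar aggregometry collagen and air-dry it. Adjust the dipping until batch weight gain divided by filament count is about 5 µg. Avoid heparin.

Expect untreated flow to return to somewhere around a third of baseline. That estimate is tentative, so confirm it in vehicle animals alongside bare tips of matching diameter. Require a drop below 20%, withdraw at 60 minutes and record for another hour. Use less collagen if too many animals die.

Size the dose groups from that pilot, and retain mice whose only problem is poor reflow. Choose a dose whose flow benefit comes with smaller swelling-corrected infarcts and better neurological scores at 48 hours.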